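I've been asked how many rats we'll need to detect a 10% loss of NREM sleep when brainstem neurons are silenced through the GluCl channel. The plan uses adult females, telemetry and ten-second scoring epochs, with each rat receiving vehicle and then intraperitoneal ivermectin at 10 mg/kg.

The effect I'd be sizing is a bare drug-versus-vehicle difference. That includes everything the drug does, and replication can't separate the parts. In autophagy assays, prolonged blocker treatment can shift reporter counts even in cells unable to do that recycling, possibly through other processes. Here, any arousal from ivermectin would pass for evidence of sleep-promoting neurons, and extra rats would only make it more convincing.

Mice can lose NREM and REM sleep to wakefulness from 10 mg/kg alone. Their margin looks small, with 5 mg/kg effective and sparing controls, and 2.5 ineffective. Rats may differ, so I'll pilot 5 mg/kg in animals carrying only the inactive β subunit, recording 24 hours before and 48 after, and verify silencing with both subunits. Once a dose passes, I'll calculate numbers for the group × treatment interaction.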